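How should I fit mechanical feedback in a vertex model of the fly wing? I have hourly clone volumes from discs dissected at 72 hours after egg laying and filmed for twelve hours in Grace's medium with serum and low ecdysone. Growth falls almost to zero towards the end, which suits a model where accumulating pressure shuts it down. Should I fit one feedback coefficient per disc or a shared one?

Check the medium before fitting either, because your coefficient will absorb any slowing caused by culture. Young discs can stall in that recipe while appearing intact, possibly because extracellular adenosine inhibits proliferation. Repeat with siblings given adenosine deaminase at 8.3 ng/ml or vehicle from dissection, including unimaged controls. Compare late mitoses and hourly rates, ln(V₂/V₁)/(t₂ − t₁). The benefit has only qualitative support, so see whether it holds for you. If growth continues longer, fit the supplemented movies. If it doesn't, check oxygen, mounting compression and insulin signalling before crediting internal pressure.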